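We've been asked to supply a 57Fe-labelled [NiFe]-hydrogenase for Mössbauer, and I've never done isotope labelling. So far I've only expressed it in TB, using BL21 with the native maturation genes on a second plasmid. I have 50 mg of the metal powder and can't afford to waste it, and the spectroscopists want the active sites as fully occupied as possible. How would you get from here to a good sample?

Move to defined medium, since TB's iron would dilute the label, and rehearse with ordinary iron.

1. Use M9 with glycerol, iron-free trace elements and acid-washed flasks.
2. Test 1, 5, 25, 100 and 300 µM NiCl2 at induction. BL21 imports nickel poorly, but the best dose varies between systems and labs, and excess can lower activity. Induce with 0.1 mM IPTG at 18 °C overnight, and choose the lowest dose giving maximal specific activity and IR bands.
3. Dissolve the 57Fe in 2 mL warm 6 M HCl in a fume hood, as hydrogen evolves. Dilute to 50 mM and store acidic.
4. Add 2 mg per litre (35 µM) with 0.2 mM citrate, including precultures. That covers 25 litres, but try one first.
5. Purify by Strep-tag if possible, and check for one nickel per enzyme by ICP-MS.

Aim for roughly 400 µL at 0.5 to 1 mM, agreeing the cup and redox state before freezing.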